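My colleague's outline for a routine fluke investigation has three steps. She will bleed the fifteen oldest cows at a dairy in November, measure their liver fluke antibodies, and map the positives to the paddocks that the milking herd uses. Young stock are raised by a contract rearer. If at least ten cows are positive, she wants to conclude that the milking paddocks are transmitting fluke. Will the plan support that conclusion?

It will not. Most old cows can be positive while negative herdmates grazing beside them stay negative, probably because untreated flukes from heifer days survive for years. These infections could come from the rearer's land.

She should reconstruct grazing and treatment histories, identify untreated seronegative cows before turnout, including some that will use any dry-cow pasture, and retest them about four weeks after housing. She should blame the milking paddocks if cows seroconvert and dry-period grazing, fresh forage and other exposures are excluded. I recommend revising the plan accordingly.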